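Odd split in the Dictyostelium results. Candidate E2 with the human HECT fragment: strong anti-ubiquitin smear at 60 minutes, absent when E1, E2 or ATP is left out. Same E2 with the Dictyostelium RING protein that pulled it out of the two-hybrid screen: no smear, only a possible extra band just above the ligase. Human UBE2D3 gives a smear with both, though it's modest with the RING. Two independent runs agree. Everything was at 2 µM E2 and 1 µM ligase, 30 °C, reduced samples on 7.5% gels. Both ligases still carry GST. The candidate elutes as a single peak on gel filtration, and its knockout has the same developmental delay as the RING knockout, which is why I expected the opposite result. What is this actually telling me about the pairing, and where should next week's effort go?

The pairing may well be right, but the HECT smear doesn't yet show that your candidate is an active E2. Truncated GST-HUWE1 can give a smear with an E2 variant that cannot be charged, despite a clean minus-E2 lane. Whether other HECT fragments do this is uncertain.

So check charging first, without ligase or partner. Incubate 2.5 µM candidate with 300 nM E1, 20 µM ubiquitin and 5 mM Mg-ATP for ten minutes, and look for a DTT-sensitive 8.5 kDa shift on a nonreducing gel. Also make the catalytic cysteine-to-alanine mutant and run it with both ligases. If it still gives the HECT smear, that assay cannot establish transfer.

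If the candidate charges, my best bet is that it monoubiquitinates with this RING, priming a substrate for another E2. That fits the extra band and shared phenotype, and many ubiquitin antibodies detect monoubiquitin poorly. Run a time course with minus-ATP and minus-RING controls, and blot for GST or use fluorescent ubiquitin. Use a 4 to 20% gel, since 7.5% loses short free chains and modified E2. If it resembles Ubc13, assay with and without its variant partner.

Next, charge it, stop with apyrase, and follow discharge into 50 mM lysine or cysteine on nonreducing gels, with and without the RING and with UBE2D3 as a control. RING-stimulated discharge supports a functional pair. Discharge only to cysteine suggests a UBE2L3-like enzyme, which would explain the HECT preference. A UBE2W-like enzyme also ignores lysine, but modifies N-termini.

If priming holds up, add an elongating E2 such as UBE2K or UBE2N with UBE2V2. If nothing responds, cleave the GST, titrate the RING to 5 µM and try 22 °C, which suits Dictyostelium proteins. Its modest UBE2D3 activity could mean it needs a partner or substrate, which I'd look for before abandoning the pairing.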